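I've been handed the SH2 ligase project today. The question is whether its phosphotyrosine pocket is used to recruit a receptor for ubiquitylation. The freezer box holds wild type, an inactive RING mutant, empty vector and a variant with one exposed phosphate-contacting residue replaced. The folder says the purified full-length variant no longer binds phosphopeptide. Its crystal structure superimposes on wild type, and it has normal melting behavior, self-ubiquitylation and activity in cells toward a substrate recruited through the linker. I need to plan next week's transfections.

What could make a negative result misleading? A mutated domain can misfold or get in the way of a protein that would work without it. If I had an uncharacterized substitution in the hydrophobic core and wanted to know whether the whole domain was needed, I'd first delete just that fold and keep the linker.

This variant, though, has an intact structure in the full-length protein, and the enzyme still recruits and modifies another substrate. It has lost the one interaction I'm asking about. The point mutant is the right tool, and I'll use it as it stands.

First, I'll transfect each of the four plasmids with the receptor and tagged ubiquitin, and stimulate all the cultures identically. I'll blot the inputs for ligase, receptor and receptor phosphorylation so that I know the lanes are comparable.

Second, I'll use part of each sample for a native co-IP, judging recovered receptor against recovered ligase.

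Third, I'll lyse the remainder under denaturing conditions, pull down ubiquitin and blot for the receptor. Binding and modification need their own readouts because one can change without the other. The vector and inactive RING lanes will show how much the cell's own ligases contribute.

Fourth, I'll repeat with independent transfections and unsaturated exposures. I'll include unstimulated cells to see whether recruitment follows receptor phosphorylation.

Then I'll read the results in the ordinary way. If the variant loses binding and its ubiquitylation signal falls to background at matched expression, the pocket is needed to recruit this receptor in our assay. A partial drop means it contributes. If both readouts stay normal, other contacts are enough under these conditions.

My write-up will specify this pocket, this receptor and overexpressed protein. No new cloning is needed, so I can split cells on Monday.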